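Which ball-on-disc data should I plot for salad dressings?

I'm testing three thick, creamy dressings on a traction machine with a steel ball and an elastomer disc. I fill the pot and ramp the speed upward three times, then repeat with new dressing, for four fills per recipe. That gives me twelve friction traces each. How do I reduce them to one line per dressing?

Best answer: Average just the opening ramp from each of your four fills, speed by speed, with no run-in on the dressing beforehand. That comes closest to the intact product. Rubbing seems to fuse droplets into a persistent oily layer, reducing friction more for some recipes than others, so pooling all twelve traces can hide real differences. Plot the ramp-two and ramp-three averages separately to judge shear stability. This explanation rests mostly on curve shapes from cheese spreads, so check it by looking for enlarged droplets in dressing from the track.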